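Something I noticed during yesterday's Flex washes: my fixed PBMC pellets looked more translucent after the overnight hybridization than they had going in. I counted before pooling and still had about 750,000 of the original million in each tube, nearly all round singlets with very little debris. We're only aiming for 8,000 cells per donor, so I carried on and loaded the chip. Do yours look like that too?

I don't have pellets of my own to compare, but a more translucent pellet after hybridization is normal for fixed cells, and carrying on was the right call. Permeabilization and a night in warm hybridization buffer probably change how the cells scatter light and pack together.

Your count is the better evidence. Keeping 75% is good recovery, round singlets with little debris are what you want, and 750,000 cells is far more than you need to recover 8,000 per donor. Nothing here calls for changing your library prep.

The only practical catch is that these pellets are easy to aspirate by accident, so a few habits help in future runs:

1. Spin at the protocol's setting, usually 850 g for five minutes, in a swinging-bucket rotor if you have one, because it collects cells at the tip.
2. Leave a little liquid behind when you can't see the pellet, and keep the supernatant until you've counted so that you can respin it if needed.
3. Count with a fluorescent nuclear stain such as propidium iodide, since pale cells are easily missed in brightfield.

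If you have washed cells left over, store them at -80°C with Enhancer and glycerol as your user guide describes. That gives you a backup to load without repeating the hybridization.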